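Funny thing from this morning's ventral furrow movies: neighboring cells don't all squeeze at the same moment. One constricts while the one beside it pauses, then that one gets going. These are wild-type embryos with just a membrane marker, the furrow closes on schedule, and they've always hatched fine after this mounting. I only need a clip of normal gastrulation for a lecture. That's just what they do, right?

Yes, that's just what they do. Ventral furrow cells in Drosophila constrict in pulses, roughly every minute or two, and neighbors are often out of step. Each squeeze comes from a burst of actomyosin contraction across the cell's apical surface. During the pause, the cell largely holds its smaller shape, so the steps add up like a ratchet and the tissue folds smoothly. With normal closure and hatching, your movie is a good one to use.

For the lecture clip:

- Start just before constriction and end once the furrow closes, usually about 15 to 20 minutes of development.
- Speed it up to last 10 to 20 seconds, which keeps individual pulses visible, and set it to loop.
- Add a scale bar and timestamp in Fiji, export as AVI, and convert to MP4 so it plays reliably in your slides.

If you have a spare moment in the lecture, point out one pair of cells taking turns. It shows nicely how jerky behavior in single cells produces smooth movement of a whole tissue.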